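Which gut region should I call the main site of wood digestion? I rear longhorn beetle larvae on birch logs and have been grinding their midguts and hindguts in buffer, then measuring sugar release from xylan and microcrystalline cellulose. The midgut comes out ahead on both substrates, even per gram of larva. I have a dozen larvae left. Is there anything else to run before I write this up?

Best answer: Grinding whole segments is customary, but it counts tissue enzymes that probably cannot reach the birch particles. The wall can hold most midgut activity while hindgut activity is largely luminal, so your ranking could be backwards, however you normalize.

Open your remaining larvae's segments, peritrophic membrane included, and gently wash the contents into cold buffer before disrupting anything. Assay contents and tissue separately, recovering particle-bound enzyme with mild detergent. Rank regions by their contents' total activity per gram of larva. Evidence across species is sparse, so your midgut may still win.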